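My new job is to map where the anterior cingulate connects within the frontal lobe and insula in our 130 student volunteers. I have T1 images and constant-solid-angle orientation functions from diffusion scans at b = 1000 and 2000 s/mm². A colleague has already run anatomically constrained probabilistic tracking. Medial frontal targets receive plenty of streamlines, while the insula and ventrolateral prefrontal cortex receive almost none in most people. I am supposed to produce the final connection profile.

The step that matters most is to divide each direction's amplitude by its across-participant standard deviation in the deep frontal crossing, before I track again. The cingulum, forceps minor and anterior thalamic radiation dominate there and pull streamlines forward or backward, even with probabilistic tracking. Division gives weak but consistent lateral orientations a chance, and macaque tracing gives me reason to expect those fibers.

I will first confirm that the intervening functions point mainly anterior–posteriorly. Then I will take the template's coronal slice at the anterior tip of the cingulate sulcus and draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. I will build a square above that line, extend it equally forward and backward into a cube, and keep the white matter, omitting poorly aligned boundary voxels.

Next I need everyone aligned so that both voxels and orientations correspond. I will sample 300 shared directions and compute SD(v,d) across people for each voxel v and direction d. Within the region in each native space, I will calculate F′(v,d) = F(v,d) / SD(v,d).

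I will floor near-zero deviations and restore each voxel's original total amplitude to keep the cutoffs meaningful. Those safeguards are untested, so I should compare several floors and both halves of the cohort. For MRtrix, I must then refit spherical harmonics.

The tracking settings stay unchanged. Probabilistic runs will supply densities, and deterministic runs will show trajectories, because probabilistic streamlines often stop in gray matter beside the extreme capsule.

I want to see probability shift toward medial–lateral directions, routes that match tracer anatomy, and gains concentrated in the insula and ventrolateral cortex. Some dorsolateral gain is acceptable, but uniform gains would suggest that I had just flattened the functions. The evidence is narrow, without human ground truth or testing on multi-tissue deconvolution, so I will report both profiles.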